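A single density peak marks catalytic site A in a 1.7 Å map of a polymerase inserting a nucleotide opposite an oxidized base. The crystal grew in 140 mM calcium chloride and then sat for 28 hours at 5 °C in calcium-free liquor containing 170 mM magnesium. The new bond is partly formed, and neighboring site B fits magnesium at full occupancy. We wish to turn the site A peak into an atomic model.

Product sums catalysis over time, and site B exchanges separately, so neither constrains site A, which can stay roughly 70-80% calcium. Its peak averages calcium's 18 electrons with magnesium's 10. A filled site with calcium fraction x thus scatters as 10 + 8x electrons. If calcium alone refines to occupancy p, then x ≈ (18p − 10)/8.

Accordingly, first refine a 70:30 calcium/magnesium mixture, with ligand-like B-factors and total occupancy at most one, and compare it with x. That starting split is only thinly supported, so seek confirmation in anomalous density.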